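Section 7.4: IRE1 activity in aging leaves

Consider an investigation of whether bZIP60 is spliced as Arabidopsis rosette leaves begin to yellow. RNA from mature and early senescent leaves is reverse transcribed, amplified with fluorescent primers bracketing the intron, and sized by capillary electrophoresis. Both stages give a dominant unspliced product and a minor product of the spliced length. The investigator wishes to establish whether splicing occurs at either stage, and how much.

Correct length does not prove that a product came from spliced RNA. Some spliced-size material can arise during PCR of unspliced bZIP60, probably at the double hairpin. Although minor after strong induction, it can make up the entirety of a faint peak. No-template and no-RT controls miss it because they lack amplifiable unspliced template.

The essential control is genomic DNA, amplified in replicate at comparable unspliced input under identical conditions and separated in the same run. This background must be measured for each assay. Splicing counts as detected only when a sample exceeds a threshold, such as the background mean plus three standard deviations. Weaker signals neither demonstrate nor exclude activity.

Template dilutions determine how to express the result. When both peaks are linear, percent spliced is 100 × (f − b) / (1 − b), where f and b are the spliced-size molar fractions for sample and genomic DNA. When the unspliced peak saturates, percentages are inflated. In that case, read copies from a standard curve of identically processed spliced RNA, convert to copies per microgram, and subtract the genomic background on that scale.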